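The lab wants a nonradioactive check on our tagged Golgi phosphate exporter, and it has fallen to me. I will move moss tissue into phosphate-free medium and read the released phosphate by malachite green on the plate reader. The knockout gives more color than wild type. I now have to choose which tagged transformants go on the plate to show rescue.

I should judge rescue using at least two native-promoter lines with near-normal transcript levels. I will plate them beside wild type and knockout, looking for wild-type values of released phosphate / (released + tissue phosphate). A strong expresser could turn its well as green as the knockout does, probably because a barely visible share of active protein exports phosphate at the cell surface. Restored growth and predominantly Golgi signal would not warn me. Whether our protein does this needs a separate comparison of overexpression with empty vector in wild-type moss.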